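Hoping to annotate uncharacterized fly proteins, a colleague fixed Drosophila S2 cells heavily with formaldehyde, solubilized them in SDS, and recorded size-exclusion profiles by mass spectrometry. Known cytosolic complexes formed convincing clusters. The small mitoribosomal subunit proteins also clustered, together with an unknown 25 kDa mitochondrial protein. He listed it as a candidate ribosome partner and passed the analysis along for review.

Most people would first confirm that the candidate correlates strongly with the known subunits. That test falls short because free proteins of similar size also elute together. Fixation can preserve cytosolic assemblies yet leave mitochondrial matrix complexes with too few covalent links to withstand SDS, so this cluster might consist entirely of monomers.

He should establish that the ribosomal subunit survived before assigning it a partner. Using standards run in the same SDS buffer, he should convert each peak position to an apparent mass and divide by that protein's monomer mass. Void peaks and ratios of about two or less must be excluded from interaction prediction. If the known subunits sit near one, their shared profile says nothing about binding.

In that event, he should fractionate an unfixed native extract and ask whether the candidate follows the intact particle. Other matrix clusters deserve the same inspection. The warning comes from sparse evidence in human cells, so his own peak positions and native comparison must settle whether it holds in flies.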